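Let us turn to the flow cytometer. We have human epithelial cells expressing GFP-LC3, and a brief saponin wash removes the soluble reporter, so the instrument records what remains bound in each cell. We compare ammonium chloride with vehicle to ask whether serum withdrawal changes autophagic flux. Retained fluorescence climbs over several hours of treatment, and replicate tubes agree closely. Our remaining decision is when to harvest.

The cytometer adds up all retained reporter, whether it sits on autophagosomes, on stressed endosomes or in aggregates. Harvesting at peak brightness may therefore give you a very precise measurement of a side effect.

To choose properly, send a matched autophagy-null line with the same reporter through the entire time course. Prefer a verified initiation mutant that can still attach LC3 to other membranes, so that it can reveal that source of signal. With and without serum, compute mean fluorescence in treated cells minus mean fluorescence in vehicle cells for each line.

You may harvest no earlier than the point where lysosomes are demonstrably impaired and the parental line shows a repeatable gain. You must harvest before the null begins reacting to the drug, and before saturation or cell damage. That deadline holds even when inhibition is unfinished and the parental signal is still climbing.

Choose one harvest time that meets both requirements in both media. Use independent repeats at that time to show that any null response is too small to matter. Then compare log2(drug/vehicle) as a relative measure, reporting both means and their difference alongside it.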